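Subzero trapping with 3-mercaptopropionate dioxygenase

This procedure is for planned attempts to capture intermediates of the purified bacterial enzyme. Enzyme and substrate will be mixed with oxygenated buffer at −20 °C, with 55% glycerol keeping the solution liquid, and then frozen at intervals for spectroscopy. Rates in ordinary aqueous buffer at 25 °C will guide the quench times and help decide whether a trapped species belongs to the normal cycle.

The usual first move is to correct the aqueous rate for cooling and assume that glycerol, if anything, slows things further. Yet 55% glycerol accelerates cysteamine oxidation by another thiol dioxygenase, mouse ADO, about sevenfold at low substrate and 2.5-fold at saturation. There it might promote productive substrate binding from a spot near the iron, or might hold the protein in a receptive state.

1. Measure the bacterial enzyme's initial product formation at 25 °C in 0% glycerol, 55% and any other level you normally use. Its response cannot be inferred from the mouse enzyme.
2. Use triplicates, enzyme-free blanks and glycerol-matched standards, to separate real changes from scatter, background and detection effects.
3. Test any replacement cryoprotectant too, since sucrose and PEG-200 inhibit mouse ADO.
4. Count glycerol as an activator only if the rate rises beyond the scatter. Otherwise, keep it solely as antifreeze.
5. Run the reference kinetics in the trapping solvent, including stock carryover, so that rates and spectra are comparable. Set quench times from rates measured in 55% glycerol at −20 °C.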